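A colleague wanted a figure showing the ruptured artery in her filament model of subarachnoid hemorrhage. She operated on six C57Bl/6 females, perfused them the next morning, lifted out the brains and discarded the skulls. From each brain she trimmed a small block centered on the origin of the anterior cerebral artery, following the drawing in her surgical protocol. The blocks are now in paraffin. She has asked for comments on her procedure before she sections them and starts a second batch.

**Review.** These blocks probably lie too far downstream. In C57Bl/6 animals, perforation seems to happen mainly in the first intracranial part of the internal carotid, where the vessel curves abruptly and a stiff filament may go straight ahead. That segment could have been trimmed away or thrown out with the skulls. She can still section the blocks, but an intact wall would not mean that the surgery failed.

For the second batch, she should raise the brain gently until she can see the carotid leaving its canal, and divide it right at the bone. The specimen should run from there past the bifurcation, including short lengths of both cerebral branches, because the site is not constant. She should section from the proximal end, look for a breach bounded by intact vessel, and check the skull stump whenever it is missing or reaches the cut.

This advice rests on few observations. She can test it first by perforating freshly euthanized mice with her own filament, leaving it in position and seeing where it emerges.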